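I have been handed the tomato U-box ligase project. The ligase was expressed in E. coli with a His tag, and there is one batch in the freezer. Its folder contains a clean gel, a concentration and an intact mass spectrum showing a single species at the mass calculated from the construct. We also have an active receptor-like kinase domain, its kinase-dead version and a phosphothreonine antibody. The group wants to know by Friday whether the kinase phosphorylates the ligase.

My first concern is the state of the substrate before I add anything. E. coli has Ser/Thr kinases, and a recombinant protein can apparently pick up phosphate there even without a kinase domain of its own. That would raise my blot background and might fill the sites I want to test. With an uncharacterized batch, I would compare as-purified, phosphatase-treated and rephosphorylated protein.

The spectrum settles this, however. Each phosphate adds about 80 Da, and this batch shows only the calculated mass. I already have an unmodified baseline, so I will use the protein directly.

I will incubate ligase and kinase for one hour at 30°C in 50 mM HEPES pH 7.9, 10 mM MnCl₂, 1 mM DTT and 0.2 mM ATP. Parallel tubes will contain ligase alone, ligase with dead kinase, and kinase alone, so I can recognize any autophosphorylation band. Then I will blot and divide the ligase's phosphothreonine signal by its His signal. An increase confined to the active kinase reaction will support phosphorylation in vitro.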